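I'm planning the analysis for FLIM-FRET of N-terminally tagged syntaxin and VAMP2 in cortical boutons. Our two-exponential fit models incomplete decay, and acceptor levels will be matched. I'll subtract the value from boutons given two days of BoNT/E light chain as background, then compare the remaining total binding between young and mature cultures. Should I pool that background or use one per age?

**Best answer**

The laser's repetition rate might ordinarily distort your amplitudes, but your fit handles that.

Look instead at using a nonfunctional sample as a blank for an early step. Initial contact often survives a block further along. An inhibitor can leave cytomegalovirus binding on ice untouched while reducing retention at body temperature, possibly because the cold assay sees only tethering. Your FRET likewise registers contact without requiring fusion, so either subtraction would remove real binding and could hide an age difference.

Use neither. Cutting SNAP-25 nearly clears post-fusion cis complexes and shaft FRET, but leaves syntaxin and VAMP2 about 16% bound in boutons, probably as binary complexes. That is nearly half the untreated signal. Take background from donor-only cells at each age, and report silenced boutons as a separate condition. To estimate the bouton-specific pool, subtract the adjacent shaft from each untreated bouton. Expect silenced values near that difference or several points higher.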